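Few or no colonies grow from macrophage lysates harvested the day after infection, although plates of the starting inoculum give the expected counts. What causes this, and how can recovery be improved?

Most often the bacteria have died inside the cells, through prolonged gentamicin exposure or normal macrophage killing. Macrophages take up the drug, so even low doses may reduce counts. After the initial kill, wash well and try antibiotic-free medium, plating supernatants to check for regrowth. Fast growers often still need gentamicin overnight, so use the lowest effective dose (try 5 to 10 µg/ml) alongside drug-free wells. Include a strain known to survive, since laboratory E. coli is largely cleared overnight.

Infected macrophages may also die and detach, so inspect wells before washing and lower the MOI if they have thinned. Harsh lysis can lose bacteria too: wash off the antibiotic, use 0.1% Triton X-100 for five to ten minutes, and check that your inoculum tolerates it.

To distinguish these, plate at 2, 6 and 24 hours. Low counts from the start suggest poor uptake or lysis damage, while a decline with intact monolayers indicates killing. For scarce survivors, pellet and plate the whole lysate.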